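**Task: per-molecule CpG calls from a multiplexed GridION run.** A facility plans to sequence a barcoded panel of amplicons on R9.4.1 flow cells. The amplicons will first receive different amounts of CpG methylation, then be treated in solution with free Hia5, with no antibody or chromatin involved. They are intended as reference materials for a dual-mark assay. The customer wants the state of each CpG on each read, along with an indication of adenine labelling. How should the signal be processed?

**Action:** Call the CpGs with nanopolish or nanoHiMe, and avoid Megalodon's all-context model for these samples.

**Reason:** That model looks ideal because it outputs both marks. However, the 6mA that Hia5 deposits shifts the pore current, and the model's normally excellent single-read CpG calls become only a little better than guessing. The other two callers retain most of their accuracy. A GridION reads the same R9.4.1 pores as a MinION, and the interference requires no antibody or chromatin.

**Procedure:** Demultiplex and align the reads, keeping their raw signal. Report a CpG as methylated when its log-likelihood ratio is at least 1.5 and as unmethylated when it is at most −1.5. Mark all other sites as uncalled. Obtain adenine labelling from nanoHiMe, which resolves 50-bp windows and not single bases.

**Before substituting another caller:** Compare it with nanopolish on amplicons exposed to M.SssI, Hia5, both or neither. Do likewise before changing the enzyme, labelling density or pore chemistry. Approve a substitute only if it is about as accurate with 6mA as without.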